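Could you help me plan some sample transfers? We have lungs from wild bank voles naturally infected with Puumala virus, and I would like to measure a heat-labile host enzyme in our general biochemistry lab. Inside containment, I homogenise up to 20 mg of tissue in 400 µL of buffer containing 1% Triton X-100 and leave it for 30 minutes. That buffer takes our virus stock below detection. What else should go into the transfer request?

The usual approach is to cite the stock result and perhaps add a stronger detergent for reassurance. However, killing free virus does not establish that infected cells are safe. Cultured cells carrying hantaviruses can stay infectious in 1% Triton or even unheated 1% SDS. Milder 0.5% NP-40 is worth trying for 30 minutes, but its modest support comes from monolayers and does not extend to lung.

Build your request around the tissue itself. Treat at least three heavily infected pieces at your full 20 mg per 400 µL in the complete buffer. Clear the detergent with two cycles of dilution and 100-kDa ultrafiltration, then incubate what remains with fresh susceptible cells. Allow at least 7–9 days and add passages, since field virus grows slowly. Read the supernatants by immunostained plaque assay.

In parallel, process infected lung in saline, and lightly spike processed uninfected lung lysate with virus. If either fails to grow, your negatives are uninterpretable. If any treated piece yields virus, abandon that treatment. Keep everything contained until your biosafety committee accepts the results.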